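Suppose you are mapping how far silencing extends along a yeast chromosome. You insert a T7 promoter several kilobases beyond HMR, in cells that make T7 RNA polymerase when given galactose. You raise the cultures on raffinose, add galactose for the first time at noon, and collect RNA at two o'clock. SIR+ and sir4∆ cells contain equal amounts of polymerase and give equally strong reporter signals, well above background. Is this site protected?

It shows no detectable Sir-dependent protection, just as it appears. You would hesitate if the cells had lived in galactose for generations, because silent chromatin that initially shuts out T7 transcription leaks with long exposure. Then you would start again from raffinose and sample early. But look at the clock. These cells had only two hours, when a strongly protected promoter should still be quiet. So divide the normalized sir4∆ signal by the normalized SIR+ signal, record a ratio near one at two hours, and move on to your next site.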